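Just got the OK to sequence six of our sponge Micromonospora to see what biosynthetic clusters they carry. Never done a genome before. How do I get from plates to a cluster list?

I'd send DNA for long-read sequencing with assembly included, then run the assemblies through antiSMASH. Micromonospora genomes are about 7 Mb and over 70% GC, and short reads alone tend to break up their large, repetitive clusters.

Restreak each isolate from a single colony, freeze a glycerol stock and confirm it by 16S. Grow 25 to 50 mL in ISP2 or tryptic soy broth, with sea salts if needed, shaking at 28°C for roughly four to seven days. Harvest while the mycelium is still orange, since dark, sporulating cultures lyse poorly.

Homogenise the clumps, treat with lysozyme (10 mg/mL, 37°C, an hour), then use a high molecular weight DNA kit with proteinase K and RNase. Avoid vortexing. Aim for 1 to 2 micrograms by Qubit, with A260/280 near 1.8. Try one strain first, or pay the provider to extract from pellets.

Ask for Nanopore R10.4 at 70 to 100 times coverage, or PacBio HiFi at 30 times or more if the price is similar. Have the long reads assembled first, keeping any Illumina reads for polishing. At this GC, hybrids built on short reads (SPAdes, Unicycler) can inherit their gaps and lose whole clusters. This doesn't always happen, so if you receive one, compare it with a long-read assembly. Expect one or a few contigs, with CheckM completeness above 95% and contamination below 5%.

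Upload each FASTA to the antiSMASH website with KnownClusterBlast on. You'll probably get 15 to 30 regions each, and BiG-SCAPE will show which are shared. Treat weak matches to known clusters as leads, rather than product identifications.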